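How much does a material keep when it's only meant to handle a sample? I've been reading about nitrocellulose membranes, used to catch RNA crosslinked to protein while free RNA passes. Some products hold uncrosslinked RNA too, for unknown reasons, which inflates the apparently bound signal.

Then there is salmon mucus, collected on absorbents. Medical wipes preserve an antibody but lose the immune protein C5, gauze does the reverse, and cotton loses both, probably by binding them. The mechanisms may differ, but in both jobs a supposed bystander changes the measurement.

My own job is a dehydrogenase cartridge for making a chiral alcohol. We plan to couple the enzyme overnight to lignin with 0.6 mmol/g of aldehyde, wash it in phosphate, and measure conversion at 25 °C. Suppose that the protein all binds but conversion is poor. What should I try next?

My reflex would be to cut the aldehydes further, but that assumes that the material beneath them does nothing. Lignin, like the membrane, retains more than its intended chemistry explains, so binding overstates success. As with the wipes, what I need goes missing, though here it is activity. Blaming the covalent bonds could lead me to a still worse cartridge.

Neither parallel tells me which way to adjust. It is a particular finding, on limited evidence, that fewer aldehydes on lignin can mean far less activity, probably because exposed hydrophobic surface is more damaging than additional attachment.

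I'll therefore go up to about 1.5 mmol/g, keeping loading and contact time fixed, and assay the washed solid. Alongside, I'll offer enzyme to borohydride-reduced lignin. If that binds strongly and recovery stays poor, I'll coat the carrier with polyethyleneimine and bind the enzyme ionically.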